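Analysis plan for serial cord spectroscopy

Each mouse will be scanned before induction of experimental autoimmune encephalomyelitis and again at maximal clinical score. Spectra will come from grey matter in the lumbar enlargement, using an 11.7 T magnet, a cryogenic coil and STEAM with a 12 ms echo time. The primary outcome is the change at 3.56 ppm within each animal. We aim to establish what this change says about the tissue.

Because glycine appears to dominate this peak in mouse lumbar grey matter, the conventional myo-inositol assignment could mislead. All fits will therefore include both compounds, simulated for our field and sequence, and extend to 4.2 ppm. We will accept Cramér-Rao bounds up to about 15%, reporting the number passing at each visit. Should myo-inositol mostly fail, its change will be declared undetermined. An unresolved increase will be described as probably glycine, and attributed to myo-inositol only if that compound's other resonances also rise. Any conclusion about gliosis will require histology.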